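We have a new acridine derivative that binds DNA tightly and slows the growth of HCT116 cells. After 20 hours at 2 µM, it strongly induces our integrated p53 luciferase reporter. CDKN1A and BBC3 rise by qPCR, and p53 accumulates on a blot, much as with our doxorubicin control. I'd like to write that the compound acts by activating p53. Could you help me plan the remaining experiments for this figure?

First, repeat the reporter assay and qPCR in matched wild-type and p53-knockout cells. Intercalators that destabilize nucleosomes can activate an integrated reporter without p53, and at least one induces endogenous targets that way. Your two readouts could therefore agree for the wrong reason, and p53 can accumulate without driving either.

1. Pool several knockout clones. Confirm protein loss after drug treatment, because basal p53 is scarce. Dominant-negative p53 offers an independent check.

2. Include etoposide, which damages DNA without evicting histones and should activate the reporter only in wild-type cells. Add CBL0137, which damages chromatin and should activate it in both. Doxorubicin causes both kinds of damage, so resembling it tells you little.

3. Space doses closely around 2 µM, since a chromatin response can peak within a roughly threefold range. Check global transcription by ethynyl uridine incorporation.

4. Normalize luciferase to cell number. For each genotype, report treated divided by vehicle and treated minus vehicle. Knockout can lower the baseline by hundreds of times, so equal fold induction can hide very unequal output. Confirm that knockout readings exceed background.

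5. Call the response p53-dependent if knockout abolishes it. If induction persists, report a p53-independent component, allowing that p53 may still contribute in wild-type cells.

6. Follow up persistent induction by looking for histone loss from chromatin or movement of the histone chaperone FACT into the chromatin pellet. Run comet assays, γH2AX and p53 serine 15 phosphorylation alongside. These three should stay near baseline with chromatin damage alone.

The evidence for this effect covers few compounds and cell lines, and results differ between labs, so use the controls to check it in your cells. Until then, write that reporter activity and target transcripts rose, with p53 dependence untested.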